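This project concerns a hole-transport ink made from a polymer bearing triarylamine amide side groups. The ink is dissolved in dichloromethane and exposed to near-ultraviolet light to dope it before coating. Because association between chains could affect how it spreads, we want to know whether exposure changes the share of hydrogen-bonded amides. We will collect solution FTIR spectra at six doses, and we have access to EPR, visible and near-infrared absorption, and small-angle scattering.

The primary outcome for exposed ink will be a ceiling on bonding. Radical cations deplete the free N–H band and can disturb several times their own number of neutral units, apparently through mixed-valence association. We will therefore not subtract the doping percentage as a correction.

We will compute α = 1 − A/(cℓε) from the free N–H area A, total side-group concentration c, path length ℓ and integrated absorptivity ε of neutral, unassociated groups. The value immediately before exposure will be reported as an estimate. Later values and increases will be labelled "at most", alongside radical content from EPR against TEMPO.

Absorption near 3200 and 1566 cm⁻¹ will be provisionally assigned to oxidised species and excluded as evidence of bonding. These assignments rest on limited small-molecule evidence, so we will check for our polymer whether the bands track EPR and absorption near 820 nm across doses.

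We will conclude that exposure promotes hydrogen-bonded association only if bands near 3290 and 1655 cm⁻¹ exceed those in unexposed ink of equal age and thermal history, and prompt scattering agrees.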